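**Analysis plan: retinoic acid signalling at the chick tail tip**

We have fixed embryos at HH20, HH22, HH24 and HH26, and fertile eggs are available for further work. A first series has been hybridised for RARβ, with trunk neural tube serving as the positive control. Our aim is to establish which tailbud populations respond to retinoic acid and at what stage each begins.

A target gene stains where cells both receive retinoic acid and can activate that particular gene. In the late tailbud, RARβ stays weak despite active signalling, so our trunk control establishes only that the probe works. Our primary readout will therefore be Crabp2, which has DR1/DR2 response elements where RARβ has DR5.

We will confirm that the template is not Crabp1, hybridise with antisense Crabp2, and stain siblings for Raldh2 and Cyp26a to locate synthesis and breakdown. Using medial sagittal, lateral sagittal and transverse sections, we will score mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately.

For validation, matched HH20 tailbuds will be cultured for 24 hours with vehicle, RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or all-trans retinoic acid (100 nM), and their stains developed together. We will accept the readout only if blockade reduces tailbud staining, since induction alone cannot show what drives normal expression.

Support for Crabp2 is qualitative and rests on small samples. We will report domains without inferring concentrations.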